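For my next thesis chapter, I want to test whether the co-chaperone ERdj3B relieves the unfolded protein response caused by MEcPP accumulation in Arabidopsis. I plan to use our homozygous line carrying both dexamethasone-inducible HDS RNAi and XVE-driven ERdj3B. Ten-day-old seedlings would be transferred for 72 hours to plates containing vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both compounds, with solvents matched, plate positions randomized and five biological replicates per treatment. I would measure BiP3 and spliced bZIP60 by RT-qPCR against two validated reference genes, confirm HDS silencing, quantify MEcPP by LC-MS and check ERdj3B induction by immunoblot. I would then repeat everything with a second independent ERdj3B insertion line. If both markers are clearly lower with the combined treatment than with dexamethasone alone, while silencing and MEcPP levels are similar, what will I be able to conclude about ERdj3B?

Your key comparison changes two things together, because the seedlings that make extra ERdj3B also spend three days in 20 µM estradiol. We tend to treat estradiol as inert because plants lack the animal receptor, which is what makes XVE a good switch. But that argument concerns transcriptional control, and you are measuring the condition of the ER. Estradiol is a lipophilic steroid that can enter membranes, and IRE1 can respond to the state of the membrane as well as to unfolded proteins. An effect on stressed ER is therefore plausible without any ERdj3B.

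You have dealt with several other explanations. If estradiol weakened the dexamethasone system or reduced flux through the MEP pathway, you should see it in HDS silencing or MEcPP. Matched solvents and randomized plates cover vehicle and position, and the second line makes an insertion effect unlikely. That line still receives estradiol and activates XVE, though, so it would faithfully reproduce an artefact of either.

You might expect the estradiol-only plates to settle this. The trouble is that BiP3 and spliced bZIP60 are already very low in unstressed seedlings, so something that blocks their induction could look entirely harmless there. I think a large estradiol effect is less likely than not, but I am sure this design cannot exclude it.

Think also about what the markers report. BiP3 is largely a target of spliced bZIP60, so their agreement is mostly two readings of one branch. Extra co-chaperone could quieten that branch by improving folding or by helping BiP restrain the signalling, and these measurements would look the same.

As it stands, you could conclude that estradiol treatment of these lines dampens the markers without lowering MEcPP. So run the same four treatments alongside on the HDS RNAi line carrying XVE without ERdj3B. If estradiol leaves the induced markers high there and lowers them in both ERdj3B lines, you can say with good confidence that extra ERdj3B is sufficient to dampen bZIP60 signalling after HDS silencing, acting downstream of MEcPP accumulation or in parallel with it.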